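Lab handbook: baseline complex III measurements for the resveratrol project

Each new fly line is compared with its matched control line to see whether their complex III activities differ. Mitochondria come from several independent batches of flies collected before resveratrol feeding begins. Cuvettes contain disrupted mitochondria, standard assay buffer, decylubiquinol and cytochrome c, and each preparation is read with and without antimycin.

1. Use the standard calculation. A redox-active compound in the cuvette can imitate inhibition by raising the antimycin-insensitive rate while the total stays level, but these samples are collected before any resveratrol exposure.
2. Subtract each preparation's initial slope with antimycin from its slope without, because this removes the ordinary background reduction.
3. Divide by the amount of protein so that unequal loading does not distort the comparison.
4. Report the difference between lines as a difference in complex III activity, with a confidence interval across batches, since those are the independent replicates.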